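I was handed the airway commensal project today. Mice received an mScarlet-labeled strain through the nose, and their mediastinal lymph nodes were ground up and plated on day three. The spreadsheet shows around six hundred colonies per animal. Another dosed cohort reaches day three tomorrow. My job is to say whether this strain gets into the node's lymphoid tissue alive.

A quick yes would confuse arrival with entry. Bacteria stuck on the capsule or in adjoining lymphatics could supply all six hundred colonies, even after rinsing.

I will plate some of tomorrow's nodes for viability and section the others untrimmed at several depths. After staining for B220, CD3 and nuclei, I will scan each section edge to edge and tally intact bacteria in surrounding tissue, capsule or subcapsular sinus, B-cell zones and T-cell zones. I can claim day-three entry only if cultures grow and those B-cell or T-cell zones contain bacteria.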